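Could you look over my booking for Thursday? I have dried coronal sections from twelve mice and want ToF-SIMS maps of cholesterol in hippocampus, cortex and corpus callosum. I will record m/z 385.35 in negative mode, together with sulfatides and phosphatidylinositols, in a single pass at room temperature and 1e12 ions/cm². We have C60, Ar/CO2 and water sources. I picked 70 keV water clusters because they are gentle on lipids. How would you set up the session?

Keep your booking as it is. Choosing by gentleness can mislead when people image dried brain at m/z 369.35 in positive mode, where Ar/CO2 gives fewer counts than the more destructive 40 keV C60. You are recording negative ions with water, which is the best choice for both m/z 385.35 and your intact lipids. Either of the other sources would give weak grey-matter cholesterol.

1. Tune to about 0.35 eV/u. Dividing the beam energy by this target and by water's mass gives 70,000 / (0.35 × 18), or about 11,000 molecules per cluster. That target comes from films, so treat it as a starting value.
2. Run your usual setup check on a spare section. Cholesterol should be visible throughout. Record counts / (dose × area), averaged over about five areas each in cortex and corpus callosum.
3. Image all twelve animals with the same settings and dose.
4. Before reading brightness as abundance, compare the corpus callosum-to-cortex ratio with independently measured concentrations.

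You do not need time on the other sources.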